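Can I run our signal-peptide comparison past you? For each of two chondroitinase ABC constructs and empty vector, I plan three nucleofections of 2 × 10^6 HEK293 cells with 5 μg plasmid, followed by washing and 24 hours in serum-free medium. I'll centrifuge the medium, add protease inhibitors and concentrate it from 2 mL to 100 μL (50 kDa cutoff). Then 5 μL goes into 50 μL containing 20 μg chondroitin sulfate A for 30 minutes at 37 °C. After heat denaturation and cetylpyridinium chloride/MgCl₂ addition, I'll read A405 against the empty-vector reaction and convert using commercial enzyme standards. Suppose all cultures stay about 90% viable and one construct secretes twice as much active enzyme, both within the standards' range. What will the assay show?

We're borrowing an assay built for clean enzyme and substrate. It assumes that chondroitin sulfate is the main polyanion available for cetylpyridinium to precipitate, whereas our concentrate could also contain DNA and cellular proteoglycans.

Let's size up the DNA. Each reaction receives 5% of a culture's concentrate. Even if all 5 μg of plasmid survived washing, we would add only 0.25 μg. Roughly 200,000 dead cells at 10 to 15 pg each could contribute another 0.1 to 0.15 μg per reaction. That totals about 2% of our 20 μg of substrate, and we would need micrograms to distort the comparison seriously. The empty-vector reaction also carries a similar background.

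Secreted proteoglycans could add turbidity or compete as substrate, but a twentieth of one day's output from these cultures should likewise be well below a microgram. The enzyme itself, at over 100 kDa, should be retained equally for both constructs.

So we should see both constructs lower A405 relative to empty vector, with the better secretor lowering it further. After conversion through the standards, it should show about twice the activity, although the raw absorbance changes need not differ exactly twofold.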